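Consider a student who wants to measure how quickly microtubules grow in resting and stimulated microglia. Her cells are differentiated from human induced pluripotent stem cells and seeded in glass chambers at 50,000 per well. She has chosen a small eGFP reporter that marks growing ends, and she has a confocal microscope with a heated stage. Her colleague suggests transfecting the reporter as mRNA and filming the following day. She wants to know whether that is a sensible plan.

It is, and the reason lies in where her cells come from. People do sometimes turn to mRNA needlessly. That happens with neonatal mouse microglia, shaken off and grown in serum, where standard single-stranded AAV-DJ with a CBh promoter can give trackable expression in two days at 5 × 10^4 genomes per cell. Even there, laboratories report mixed outcomes, and you would verify it with a pilot.

Her cells are human. Permissiveness depends on both capsid and cell, so the mouse shortcut gives her no grounds to abandon a conventional route. She should go ahead with mRNA.

First, she obtains purified, capped, polyadenylated reporter mRNA made with modified nucleosides, which reduce innate immune sensing. She keeps the cells in their established medium and on their usual coating.

Second, she complexes the RNA with a reagent intended for mRNA, following the supplier's instructions, and tries a few doses. Untreated and reagent-only wells go alongside.

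Third, she inspects the cells after several hours and again the next morning. Because mRNA is translated directly in the cytoplasm, expression starts quickly and later fades. She counts fluorescent cells, checks their health and picks the lowest dose that yields distinct comets. Too much reporter raises the background and may disturb the dynamics she wants to measure.

Fourth, she tests whether delivery has activated the cells. She measures inflammatory transcripts such as IL1B and PTGS2, with LPS as a positive control, and adds an interferon-responsive gene such as IFIT1.

Finally, she records five-minute movies at 37 °C, taking a frame every second or two. Resting and stimulated wells are filmed at the same interval after transfection, so that reporter levels are comparable. She calculates growth speed as distance over time, summarizes it for each cell, and repeats the experiment across independent differentiations.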